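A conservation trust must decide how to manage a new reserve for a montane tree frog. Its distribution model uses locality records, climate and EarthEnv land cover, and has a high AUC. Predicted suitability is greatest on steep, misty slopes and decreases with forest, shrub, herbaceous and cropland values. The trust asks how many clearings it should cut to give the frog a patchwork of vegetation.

**1. Suitability falls with four contrasting classes and peaks on terrain that is hard to map. Why does that matter?**

EarthEnv values combine cover with agreement among source maps. Cloud and steep relief encourage disagreement, which divides the score among classes. Even unbroken forest can therefore look like patchwork, and clearing it could destroy the frog's habitat.

**2. What should be calculated before any cutting is planned?**

Take the largest class score in each pixel, counting all land classes, modelled or not, and leaving out open water. Display this certainty map alongside suitability. Compare its values at frog localities with those at background points, since no fixed cutoff exists.

**3. If the best sites have unusually low maxima, what should the trust be told?**

The model cannot justify clearings. Those sites could be true mosaics, vegetation that matches no class, or misclassified ground. An edge association remains possible, but establishing it takes site visits or independent, sharper imagery. Neither the high AUC nor a diversity index built from the same layers settles the question.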